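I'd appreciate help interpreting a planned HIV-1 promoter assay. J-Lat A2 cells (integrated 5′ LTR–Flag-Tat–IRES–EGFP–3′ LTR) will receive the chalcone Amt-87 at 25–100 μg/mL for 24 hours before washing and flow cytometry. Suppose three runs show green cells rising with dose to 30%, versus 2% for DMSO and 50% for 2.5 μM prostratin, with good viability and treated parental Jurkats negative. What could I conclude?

The obvious reading is that Amt-87 reactivates the latent HIV-1 reporter in a dose-dependent way. Going from 2% to 30% is a 15-fold increase in positive cells and, after subtracting background, is nearly 60% of the response to your prostratin control.

The main thing that could undo this is green light that does not come from EGFP. Some chalcones fluoresce and remain in cells after washing, and stressed cells can become more autofluorescent. To explain your result, however, either effect would have to push over a quarter of the cells across the gate, and it should do much the same in parental Jurkats given the same treatment. Those cells are negative, so the signal depends on the reporter. Good viability also argues against dying cells as the source, and selective survival could not turn 2% into 30% within a day without the loss of most of the culture.

The experiment does not identify how the compound acts. Because the construct makes Tat, which feeds back on the LTR, the readout includes both the initial activation and its amplification. The percentage therefore measures how many cells switched on, and should not be quoted as a fold change in transcription rate.

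The straightforward reading holds. Amt-87 reproducibly reactivates LTR-driven expression in J-Lat A2 cells at well-tolerated concentrations, reaching about 30% of cells in 24 hours.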